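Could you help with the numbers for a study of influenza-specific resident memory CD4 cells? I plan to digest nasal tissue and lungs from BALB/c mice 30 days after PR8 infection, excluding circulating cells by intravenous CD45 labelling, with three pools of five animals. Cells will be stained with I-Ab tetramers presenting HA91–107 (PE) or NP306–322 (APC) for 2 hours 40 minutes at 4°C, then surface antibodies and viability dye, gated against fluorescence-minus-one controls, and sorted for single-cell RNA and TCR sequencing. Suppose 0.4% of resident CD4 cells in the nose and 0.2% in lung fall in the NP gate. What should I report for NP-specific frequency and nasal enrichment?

A tetramer identifies T cells that recognize a peptide together with a particular MHC molecule. BALB/c mice are H-2d and express I-Ad and I-Ed, whereas these tetramers use I-Ab, the molecule found in C57BL/6 mice. The infected animals never presented influenza peptides on I-Ab, so their influenza-specific memory cells will generally not bind either reagent.

Events can still enter the NP gate through nonspecific sticking, autofluorescence or alloreactive recognition of I-Ab. Background of a few tenths of a percent is plausible in digested tissue and could explain the whole signal. It can also differ twofold between nose and lung. Fluorescence-minus-one controls cannot reveal unwanted tetramer binding because they omit the tetramer. Sorting errors are minor by comparison, since even a perfectly pure sort would collect wrongly identified cells, and expanded TCR clones would not establish NP specificity.

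No NP-specific frequency or nasal enrichment should be reported from these data. The 0.4% and 0.2% describe only events in a mismatched tetramer gate, and their twofold ratio says nothing reliable about influenza memory. The study should use either C57BL/6 mice with these tetramers or BALB/c mice with validated I-Ad or I-Ed influenza tetramers. Irrelevant-peptide tetramers of the same allele and uninfected tissue should define background before sequencing. Background-corrected frequencies and nose-to-lung ratios can then be calculated for each of the three pools.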